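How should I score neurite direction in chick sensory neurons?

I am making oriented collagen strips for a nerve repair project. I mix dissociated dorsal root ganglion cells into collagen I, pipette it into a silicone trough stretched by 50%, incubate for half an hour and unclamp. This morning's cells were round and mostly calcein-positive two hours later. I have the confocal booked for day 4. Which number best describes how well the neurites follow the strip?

Best answer: Average cos(2θ) at several depths, where θ is each neurite's angle from the intended direction, perpendicular to the stretch. Zero means no net alignment and one means perfect alignment. However, you may have few neurites to score, because you unclamped after the collagen had set.

That can kill most embedded neurons within three days, even rounded ones that stain as live at two hours. A finished network buckles and probably passes damaging stress to cells, whereas short fibrils in liquid can apparently just rotate.

Recast with ice-cold mixture and unclamp as fibrils first appear, after about five minutes at room temperature. Confirm that moment with labelled collagen. Only then incubate for 30 minutes at 37 °C and add medium. A 30–40% stretch is sufficient, but timing is the change that matters.

The evidence for delayed death is qualitative and comes from embryonic hippocampal neurons at 50% stretch, so your sensory neurons could differ. Check by comparing them with an unstretched gel on day 3 or later, using live/dead staining and a metabolic assay.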